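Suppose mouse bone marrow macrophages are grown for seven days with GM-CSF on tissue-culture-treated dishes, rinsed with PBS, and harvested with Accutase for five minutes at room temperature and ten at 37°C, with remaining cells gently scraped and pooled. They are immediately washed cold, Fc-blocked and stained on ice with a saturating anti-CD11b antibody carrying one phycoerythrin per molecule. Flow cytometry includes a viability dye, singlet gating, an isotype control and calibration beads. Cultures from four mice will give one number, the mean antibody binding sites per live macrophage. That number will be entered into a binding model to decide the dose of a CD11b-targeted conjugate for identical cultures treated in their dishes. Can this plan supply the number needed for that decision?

Your model needs the sites available on an attached macrophage, so the question is whether anything between dish and cytometer changes that number.

The counting itself looks sound. Saturating antibody with one phycoerythrin per molecule, read against beads, gives antibodies bound per cell. Fc blocking and the isotype address nonspecific binding, the gates remove dead cells and doublets, and staining on ice limits internalisation. An antibody can bridge two receptors, so the result is in antibody-binding units, which is reasonable for an antibody-based conjugate.

GM-CSF cultures are mixed, and the rinse removes loosely attached cells, but that leaves the adherent population you want to describe. Pooling the scraped remainder avoids selecting only the cells that lift easily.

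That leaves the harvest. Accutase releases cells by proteolysis, and CD11b is part of an integrin exposed on the surface being digested. Being gentle on viability does not mean that it spares your epitope, and nothing in the plan shows that it does. The immediate cold wash stops further digestion but also prevents recovery. Meanwhile, ten minutes at 37°C during detachment could bring internal CD11b to the surface, and lifting exposes receptors that faced the plastic. These effects pull in opposite directions, but there is no reason to expect them to cancel.

None of your controls would reveal this. The beads would accurately count the antibody on an altered cell, and four mice would share the same bias. If you only needed to identify positive cells, that might be tolerable, but here the absolute number feeds into a dose, and the error carries through wherever the dose depends on receptor abundance.

Staining before detachment would label the surface that the conjugate will meet. Using Accutase afterwards could strip the label, however, so the lift must also change.

As written, then, the plan cannot be relied on to supply your number. Chill, Fc-block and stain the cells to saturation in their dishes, wash away free antibody, and lift them with cold EDTA and gentle scraping for prompt, bead-calibrated cytometry. Check that live recovery is high, since a harsh lift could leave an unrepresentative subset, and enter that in-dish value into the model.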